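It is easy to give peroxide too much credit for honey's antibacterial action. Catalase destroys peroxide, so whatever activity it removes gets that label. But catalase can also weaken inhibition by methylglyoxal, another ingredient, possibly by binding it, and that loss enters the same total.

Likewise, Arabidopsis buds dosed repeatedly with iodide to remove peroxide develop petals with a higher superoxide signal, for unknown reasons. Altered cell shape could reflect either oxidant. In both cases, the treatment changes more than its label says.

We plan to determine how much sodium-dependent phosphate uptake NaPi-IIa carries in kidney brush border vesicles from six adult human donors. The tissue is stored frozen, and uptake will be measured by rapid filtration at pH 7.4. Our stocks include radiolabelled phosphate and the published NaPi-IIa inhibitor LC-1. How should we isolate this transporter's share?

Any inhibitor method defines a share by what disappears, so every other contributor that it suppresses gets counted too. LC-1 would be our catalase, NaPi-IIa our peroxide, and related transporters our methylglyoxal or superoxide.

Here the second action is known. LC-1 blocks all three SLC34 transporters, including NaPi-IIb and IIc, and overstates the human NaPi-IIa share by roughly 20–40 percentage points. Pair it with a selective inhibitor.

1. Titrate LC-1 and the NaPi-IIa-selective BAY-767 from 1 nM to 100 µM, checking for plateaus.
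2. Run vehicle, BAY-767 and LC-1 in triplicate, in both NaCl and KCl, with 1% DMSO, for ten seconds at 25°C.
3. Subtract KCl uptake from NaCl uptake to get V, S and P respectively.
4. Report (V − S)/V as NaPi-IIa, (S − P)/V as NaPi-IIb/c and P/V as non-SLC34 transport.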